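A worm biologist would naturally assume that a test counting every death equally gives the best chance of detecting a diet's effect. But at 25°C, diet mainly alters early mortality. Later deaths water down or offset that difference, and the standard test can miss it.

A cell biologist may likewise trust an extract of a whole culture. Yet kidney cells lacking the protein Rac1 overactivate the contraction regulator RhoA just before division, and cells at other stages mask the excess. In both cases, pooling parts that behave differently drags the result toward zero.

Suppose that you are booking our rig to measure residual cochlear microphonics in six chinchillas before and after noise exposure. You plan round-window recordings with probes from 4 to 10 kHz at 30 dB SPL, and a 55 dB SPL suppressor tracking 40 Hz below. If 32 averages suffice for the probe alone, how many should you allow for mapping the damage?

Your electrode pools cochlear positions as those methods pool ages or stages. A suppressor so near the probe selects positions whose currents have conflicting phases and largely cancel. A booking based on the probe-alone signal would leave you with residuals buried in noise, and unlike death records, these currents can't be sorted afterward.

At 4 kHz, expect this residual to be about 18 dB down, even with visible spectral ripples. Matching the probe-alone signal-to-noise ratio takes about 125 times the averages, or 4,000 per condition. A suppressor at 2.1 times the probe gives a residual about 8 dB down, needing 13 times, or roughly 420. We recommend sweeping the suppressor over the places of interest at that ratio and refining the budget in a pilot. Plot changes against suppressor frequency, because that identifies the place tested.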